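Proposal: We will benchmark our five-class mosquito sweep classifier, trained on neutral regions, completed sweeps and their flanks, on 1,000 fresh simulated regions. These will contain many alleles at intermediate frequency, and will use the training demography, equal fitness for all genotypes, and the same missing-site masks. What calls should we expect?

Review: Unfixed alleles and a classifier taught on fixed ones made me pause, since a detector can overlook forms of its target that it has never met. Such models can call centred partial hard sweeps mostly linked, and rarely soft, probably because they resemble sweep flanks. Reports are mixed, so wherever sweeps may be unfinished, one should check by simulation whether adding partial classes and their linked counterparts recovers them.

That failure requires a sweep to miss. With all genotypes equally fit, your intermediate frequencies come from drift, and every region belongs to the neutral class already in training. Expect mostly neutral calls. Keep the five classes, run the benchmark as written, and report all other calls as false positives.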